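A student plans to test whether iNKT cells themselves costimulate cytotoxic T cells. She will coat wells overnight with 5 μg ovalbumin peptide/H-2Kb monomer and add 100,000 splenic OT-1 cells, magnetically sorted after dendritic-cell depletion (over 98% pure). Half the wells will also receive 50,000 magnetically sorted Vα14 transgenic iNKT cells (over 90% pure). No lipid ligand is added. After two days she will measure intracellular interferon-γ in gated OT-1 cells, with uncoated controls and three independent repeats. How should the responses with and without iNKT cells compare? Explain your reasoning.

Let's start with what the OT-1 cells receive. The coated monomer supplies a T-cell receptor signal with little costimulation, so we expect some interferon-γ, with room for more. Even without added lipid, iNKT cells have an activated, memory-like phenotype and can offer surface ligands and cytokines. They may also recognise self lipids on CD1d, which mouse T cells express.

Now, what else do we add with them? At 90% purity, we bring up to 5,000 other cells into only one arm, so their effects won't cancel. Could dendritic cells among them drive the result? They make up a few percent of splenocytes at most, so unless the sort enriches them, we get roughly a hundred or fewer per 100,000 OT-1 cells. Thousands would worry us, but this few, with no added lipid or deliberate peptide loading, are unlikely to dominate a response triggered across the well floor.

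We also raise cell numbers by half. Gating on OT-1 cells removes simple dilution and excludes interferon-γ inside iNKT cells. Crowding would have to change antigen access or medium quality substantially, which is unlikely at these numbers over two days.

So we expect a higher percentage of interferon-γ-positive OT-1 cells with iNKT cells than without, while uncoated wells stay near background in both arms. The size will depend on how close the coating alone comes to saturating the response. That pattern would support iNKT cells supplying costimulatory help, although it would not distinguish contact from secreted factors.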